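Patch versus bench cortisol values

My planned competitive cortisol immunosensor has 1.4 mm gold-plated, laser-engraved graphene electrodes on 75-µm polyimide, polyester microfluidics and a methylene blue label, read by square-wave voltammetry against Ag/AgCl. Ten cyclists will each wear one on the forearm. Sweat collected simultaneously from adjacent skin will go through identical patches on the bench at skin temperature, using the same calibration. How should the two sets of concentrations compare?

The worn patches will be curved and flexed while the bench patches lie flat, so it is worth estimating whether strain could alter the current. A forearm has a radius of roughly 30 to 40 mm, and the surface strain in a bent film is about half its thickness divided by that radius. For 75-µm polyimide, that gives roughly 0.1%, perhaps a few tenths of a percent with the polyester attached. Cracking gold-plated graphene would generally take a much tighter bend, such as a crease, and a cyclist's forearm changes curvature very little.

Such gentle bending leaves the electrode area essentially unchanged, and small changes in lead resistance hardly register in voltammetry. Even an extra 100 ohms at a few microamps costs less than a millivolt, against a methylene blue peak roughly 100 mV wide. Peak height will still be set by how much label the competition with cortisol leaves available at the electrode.

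The two sets of concentrations should therefore agree closely, since you have matched the patch design, calibration, temperature and sampling time. Across the ten cyclists, worn values plotted against bench values should fall near the identity line, with a slope near one and a mean difference near zero. Individual pairs will differ through patch-to-patch variation and small differences between adjacent skin sites, perhaps by 10 to 20% as a rough estimate, but riders who read high on the arm should also read high on the bench.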